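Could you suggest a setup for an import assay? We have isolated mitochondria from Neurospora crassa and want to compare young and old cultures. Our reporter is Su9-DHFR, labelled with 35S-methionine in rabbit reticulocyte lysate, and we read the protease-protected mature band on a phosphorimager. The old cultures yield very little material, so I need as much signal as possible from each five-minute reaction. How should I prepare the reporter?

Leave it in its lysate, undiluted. Prewarm the mitochondria in import buffer with 2 mM ATP and 2 mM NADH, add the lysate last, and mix at once.

Unfolding DHFR by ammonium sulfate precipitation and 8 M urea looks like a way to gain signal. With a strong presequence such as Su9, it can lower import, probably by stripping away targeting factors supplied by the lysate. The evidence comes from yeast mitochondria, so compare untreated and denatured halves of one translation on yours. Adopt urea only if it gives more protected mature protein.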